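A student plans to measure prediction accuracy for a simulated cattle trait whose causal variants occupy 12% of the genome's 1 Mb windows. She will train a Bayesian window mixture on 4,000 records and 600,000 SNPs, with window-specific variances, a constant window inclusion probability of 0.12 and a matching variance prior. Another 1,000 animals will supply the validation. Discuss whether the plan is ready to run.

Accuracy will not be flattered by reusing training records, because validation uses other animals.

The great surplus of predictors over records does resemble a troublesome case, in which a model must learn what fraction of its predictor groups have effects. With a common variance, that fraction can climb towards one, probably through the fitting of noise. With separate variances it stays near its starting guess, since a negligible variance imitates exclusion.

Both failures require the fraction to be estimated. Here it is a constant, and equals the true value built into the simulation. It cannot drift upwards, and no guess will be mistaken for a finding. Window-specific variances are usable under these conditions.

The plan is ready. She should fit all 600,000 SNPs as specified, predict breeding values for the validation animals from the posterior mean effects, and report their correlation with the true simulated values.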